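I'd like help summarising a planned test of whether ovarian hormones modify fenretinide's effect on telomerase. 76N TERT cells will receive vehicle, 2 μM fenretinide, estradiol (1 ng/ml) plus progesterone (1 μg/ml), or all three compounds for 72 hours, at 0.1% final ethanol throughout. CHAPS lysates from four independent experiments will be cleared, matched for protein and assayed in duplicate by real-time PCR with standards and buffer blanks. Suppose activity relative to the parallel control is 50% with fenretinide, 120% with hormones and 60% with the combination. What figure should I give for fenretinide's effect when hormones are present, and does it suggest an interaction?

Report that fenretinide reduces telomerase activity by 50% in the presence of hormones. That matches its effect without them, so these figures do not suggest an interaction on a proportional scale.

The comparison you need is the combination against hormones alone, since those cultures differ only in fenretinide: 60/120 = 0.50. Without hormones, the ratio is 50/100 = 0.50. Equivalently, independent effects predict 1.20 × 0.50 = 0.60 of control, exactly your combination value. The absolute fall is 60 percentage points with hormones and 50 without, but that simply reflects halving a higher starting level.

Could three days in ethanol contribute? At 0.1%, roughly 17 mM, it is a routine, generally well tolerated vehicle concentration. All four groups receive it for the same time, and each is expressed against a parallel control, so a shared change from solvent or time in culture divides out. Ethanol would have to act very differently among the treatments to alter the comparison, and there is no reason to expect that here.

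For the summary, average the PCR duplicates, calculate both fenretinide ratios within each experiment, and give confidence intervals using n = 4. Test the interaction by two-way ANOVA on log activity with experiment as a block; its interval will show how large a modification remains compatible with the data. You could write: "Fenretinide halved telomerase activity with or without estradiol plus progesterone, with no indication that the hormones modified its proportional effect."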